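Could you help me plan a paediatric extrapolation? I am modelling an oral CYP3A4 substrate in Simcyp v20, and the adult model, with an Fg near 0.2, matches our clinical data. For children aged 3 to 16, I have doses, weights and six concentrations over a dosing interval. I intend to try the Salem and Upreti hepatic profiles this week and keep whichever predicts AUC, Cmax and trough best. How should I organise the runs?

Plan six runs, with the intestine as its own factor. By default, Salem brings a maturing gut curve and Upreti brings a flat one, so your two runs would confound the organs. At your Fg, exposure varies almost inversely with gut activity. For a drug like tacrolimus, default Upreti can put AUC about twofold too high, and the gut setting may account for most of that.

1. Select each liver profile and write down the intestinal CYP3A4 settings that appear.
2. Cross both livers with maturing, flat and Upreti gut curves, entering each yourself. For the last, copy the hepatic parameters. Leave CYP3A5 ontogeny unchanged.
3. Export both organs' abundances, Fg and clearance by age to verify your edits.
4. For each endpoint, calculate FE = predicted/observed and then 10^mean(|log10 FE|). Up to 2 is acceptable, and up to 1.25 is good.
5. Regress FE on age, seeking low error and a slope near zero.

If the liver ranking flips between gut curves, report hepatic maturation as unidentifiable from these data. Upreti in both organs is worth trying, but experience varies between labs, so check it yourself, especially for underpredicted troughs.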